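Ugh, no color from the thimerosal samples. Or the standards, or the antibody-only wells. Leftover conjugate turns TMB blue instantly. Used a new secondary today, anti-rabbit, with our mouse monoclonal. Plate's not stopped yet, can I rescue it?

Yes, probably, so don't add stop solution. The anti-rabbit secondary won't appreciably bind your mouse monoclonal, which explains why every well is blank. The instant blue shows that the HRP and TMB work, and your primary should still be bound.

Tip out the TMB and wash four or five times with your usual wash buffer. Add anti-mouse IgG HRP at its usual dilution (around 1:5,000 if you have no established one) in azide-free blocker, and incubate for an hour at room temperature. Wash five times and develop with fresh TMB, allowing extra time if needed. If you have to find some anti-mouse first, hold the plate sealed in PBS at 4 °C, overnight at most, and don't let it dry.

The antibody-only wells should turn blue within about 15 minutes. If they stay blank, repeat on a fresh plate and check the coating and primary. Thimerosal isn't the cause here, since the controls failed too.

If the standards give their normal curve and the controls pass, the results are usable as provisional values, but repeat anything you need to report, because the extra handling can weaken the signal. Start coating a backup plate now so you don't lose another day. If this is a competitive ELISA, run the standard with and without matching thimerosal on that plate, since it can lower the maximum signal and change the slope in some assays. If the curves differ, read those samples against an unstressed reference of the same formulation.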